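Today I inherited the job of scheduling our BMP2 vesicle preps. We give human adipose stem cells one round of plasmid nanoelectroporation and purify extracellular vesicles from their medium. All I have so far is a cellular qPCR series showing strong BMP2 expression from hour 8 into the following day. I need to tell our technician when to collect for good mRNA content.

The customary next-day harvest assumes that export lags behind expression, but vesicle mRNA can peak near hour 8, before particle release does, and fade while expression stays strong. I could end up diluting my best vesicles with poorly loaded ones.

I will collect and replace the medium every 4 hours from poration to hour 32, measuring vesicle transcript copies, M, and particles, N. Tracking ΣM and ΣM/ΣN, I will stop when extra intervals mostly add particles. Hours 0–16 are my placeholder, but the evidence is slim, so my measurements will decide.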